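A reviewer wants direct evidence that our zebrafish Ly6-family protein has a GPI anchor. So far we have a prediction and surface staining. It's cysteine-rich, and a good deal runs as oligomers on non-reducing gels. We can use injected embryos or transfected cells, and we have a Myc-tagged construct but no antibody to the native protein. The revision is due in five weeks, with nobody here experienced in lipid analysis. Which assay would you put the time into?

I would do PI-PLC release from intact transfected cells, read by flow cytometry and backed by a blot of the supernatant. It is widely accepted, needs no lipid expertise and should take about two weeks.

1. Check that Myc lies after the signal peptide and before the predicted anchor attachment site, since a C-terminal tag would be removed or disrupt anchoring.
2. Transfect HEK293T cells, with tagged CD59 as a positive control and a transmembrane protein as a negative.
3. After 36 to 48 hours, detach without trypsin, wash, and incubate with or without 0.5 to 1 U/ml PI-PLC in a small serum-free volume for an hour at 37°C.
4. Stain live cells for Myc, and blot equivalent amounts of cells and cleared supernatant. Use reducing gels to collapse disulfide-linked oligomers.

You want surface loss together with enzyme-dependent appearance in the supernatant, in three experiments. Partial release is normal.

Order the enzyme and request PIGA knockout cells now. If CD59 is released but your protein resists, its inositol may be acylated, and loss of surface staining in the knockout, rescued by PIGA, is your fallback. I would skip Triton X-114, where aggregates can stay aqueous despite an anchor. If the reviewer insists on it and your protein stays aqueous without enzyme, try denaturing the lysate in 3 M guanidine, then diluting, separating and digesting the rediluted detergent phase, since leftover guanidine can block PI-PLC. Use embryos only if the reviewer specifically wants evidence in vivo.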